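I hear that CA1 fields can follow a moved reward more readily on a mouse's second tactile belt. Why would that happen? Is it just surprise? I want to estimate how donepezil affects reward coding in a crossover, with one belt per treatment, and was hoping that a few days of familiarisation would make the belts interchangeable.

Surprise alone doesn't explain it: in one head-fixed preparation, the bias remains after equal training on both belts. It depends on history. Being second is probably what maintains it, though accumulated practice might too. Giving donepezil second could therefore create an apparent drug effect despite familiarisation.

Findings vary across labs, so compare reward moves on both belts in untreated mice, after about 700 fixed-reward laps on each. For the crossover, match training likewise, balance treatment and belt orders independently, and estimate drug versus vehicle separately within first and second belts.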